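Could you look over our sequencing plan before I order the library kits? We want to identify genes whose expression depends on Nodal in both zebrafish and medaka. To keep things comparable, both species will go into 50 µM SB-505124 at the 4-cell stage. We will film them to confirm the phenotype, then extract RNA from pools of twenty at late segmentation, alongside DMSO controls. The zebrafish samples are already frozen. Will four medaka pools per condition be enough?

The 4-cell start in medaka matters more than the number of pools. Medaka treated before the blastula stage are reported to disintegrate. You could end up with no usable RNA, or mistake tissue breakdown for an evolutionary difference.

Keep your zebrafish samples and change the medaka arm. Rear the eggs in their chorions at 28 °C until morphology shows stages 10–11, usually 6–8 hours after fertilization, and exclude slower embryos. Before gastrulation begins, add 7.5 µM, which is 0.75 µL of 10 mM stock per millilitre, and maintain it until harvest. Match the DMSO in controls.

Pool only intact embryos, logging losses separately. Film some siblings to about 45 hours to confirm somite loss, severe central nervous system defects and frequent cyclopia. Four independent pools are a reasonable start, but report that the exposures differ between species.

Because this condition is established for just one strain in one laboratory, run a small grid of starting stages and doses before buying kits. If defects are mild, alter the concentration and retain the blastula start.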